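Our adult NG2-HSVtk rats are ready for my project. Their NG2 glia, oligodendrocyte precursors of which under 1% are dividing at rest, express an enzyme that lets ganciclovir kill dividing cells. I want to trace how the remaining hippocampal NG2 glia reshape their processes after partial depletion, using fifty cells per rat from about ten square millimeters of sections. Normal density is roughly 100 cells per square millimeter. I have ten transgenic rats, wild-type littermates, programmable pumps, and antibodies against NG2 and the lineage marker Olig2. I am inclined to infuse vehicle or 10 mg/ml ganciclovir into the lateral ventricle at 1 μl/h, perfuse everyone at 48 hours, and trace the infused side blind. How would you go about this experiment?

With under 1% of NG2 glia dividing, 48 hours of ganciclovir might seem too short to remove many. That figure is only a resting snapshot, however. Cannula injury and the loss of neighbors both push these cells into division, exposing them to killing in turn. Phosphorylated ganciclovir can also damage mitochondrial DNA, so nondividing cells carrying the enzyme are not necessarily safe. The resting fraction therefore sets no ceiling on depletion.

The dose does little to restrain this. A 10 mg/ml solution is about 39 mM, and diluting 1 μl/h into roughly 120 μl/h of new cerebrospinal fluid gives around 300 μM. That is far above the low micromolar levels that kill sensitized cells, and the hippocampus borders the infused ventricle. Ten square millimeters normally hold about 1,000 cells, so fifty requires 5% survival, and considerably more once cut or dying cells are excluded. Moderate depletion leaves plenty, but severe depletion could leave only a few degenerating cells, whose shape would be mistaken for remodeling.

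Ganciclovir at this concentration is normally an alkaline solution, and the drug can affect microglia independently of the transgene. Cerebrospinal fluid should buffer so slow an infusion, but vehicle alone would not reveal effects of the drug itself. NG2 antibody also labels pericytes and some macrophages near wounds, although Olig2 co-staining already excludes those.

I would not commit all ten rats to 48 hours. The extent of depletion is quite uncertain, and losing too many traceable cells is a real risk. First, use four transgenics at the planned dose, perfusing one each at 12, 24, 48 and 96 hours, and count intact cells positive for both NG2 and Olig2. Choose the time giving roughly half the normal density, then treat the remaining six on that schedule. Second, use wild-type littermates given identical ganciclovir infusions as the controls, tracing blind and treating each rat as one observation.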